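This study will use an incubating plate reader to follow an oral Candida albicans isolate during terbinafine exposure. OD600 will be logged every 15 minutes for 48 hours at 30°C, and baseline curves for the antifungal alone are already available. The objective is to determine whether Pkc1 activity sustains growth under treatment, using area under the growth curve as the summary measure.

The conventional design would add the more selective Pkc1 inhibitor, cercosporamide, but with terbinafine this risks a false negative that frequent readings cannot correct. The compound reportedly even restores growth to hypersensitive mutants, despite enhancing other ergosterol inhibitors. Staurosporine will therefore define the primary comparison.

Its dose will be the highest in a twofold series, spanning approximately 5 to 1,000 ng/mL, that preserves about 90% of untreated growth. Terbinafine concentrations will range from mildly to strongly inhibitory. Within each arm, we will calculate:

Relative growth = blank-corrected area with terbinafine / blank-corrected area without terbinafine.

Lower values with staurosporine will indicate sensitization, while higher values at inhibitory concentrations will flag antagonism. Because compatibility evidence is sparse, we will also test whether the inhibitor rescues a hypersensitive strain in this instrument. Rescue will render a null result uninformative, even if a micafungin control confirms inhibitor activity. Any additional antifungal will receive its own compatibility check.

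Given staurosporine's many targets, sensitization will be reported as support for Pkc1 involvement, subject to genetic confirmation.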